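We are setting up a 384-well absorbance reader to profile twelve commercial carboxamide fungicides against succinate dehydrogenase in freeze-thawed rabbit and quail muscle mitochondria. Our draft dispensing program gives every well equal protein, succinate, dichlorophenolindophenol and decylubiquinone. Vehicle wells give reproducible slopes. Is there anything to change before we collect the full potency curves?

Yes, drop the decylubiquinone and dye. In wells, just as in cuvettes, extra quinone competes with carboxamides and raises their apparent IC50s. Use 50 µM oxidized cytochrome c, include cyanide and rotenone, and read its succinate-driven reduction at 550 nm, letting native quinone carry the electrons. Dispense equal uninhibited succinate dehydrogenase activity, because equal protein can hide differences that shift IC50. For every compound and species, run companion wells with 20 mM glycerol-3-phosphate as substrate, also without extra quinone. Much weaker inhibition there implicates succinate dehydrogenase, whereas comparable inhibition suggests that complex III, which both routes share, may contribute.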